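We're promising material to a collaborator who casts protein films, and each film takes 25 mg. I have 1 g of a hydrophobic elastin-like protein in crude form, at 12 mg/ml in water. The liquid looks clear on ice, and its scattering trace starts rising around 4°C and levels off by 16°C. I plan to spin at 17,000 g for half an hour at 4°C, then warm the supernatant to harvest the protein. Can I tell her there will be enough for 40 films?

Cut the cold spin to 2 minutes and budget for about 30 films at most. Your protein starts aggregating at 4°C, even while looking clear, and longer spins remove more. Expect roughly 800 mg after a brief spin or 650 mg after half an hour, before harvesting losses. Hold off on urea, since 4 M can put the transition out of warming range.

These estimates have only one construct behind them. Before promising, confirm on an aliquot that 2 minutes clears contaminants, measure the fraction finally recovered by gel, and multiply it by 40.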